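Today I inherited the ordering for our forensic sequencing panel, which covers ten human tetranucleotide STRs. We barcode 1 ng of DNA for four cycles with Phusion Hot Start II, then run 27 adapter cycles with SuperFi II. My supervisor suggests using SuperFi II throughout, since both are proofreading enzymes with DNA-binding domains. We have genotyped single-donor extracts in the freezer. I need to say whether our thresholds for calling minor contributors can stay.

Those shared features tell me little about slippage. I should provisionally expect double the stutter, though the evidence is narrow and lots may vary. Four barcoding cycles can outweigh the adapter PCR even in raw reads, and consensus lowers stutter without closing the relative gap, because early slips can take over families.

I will barcode identical donor extracts with each enzyme, keeping the adapter enzyme fixed. Per locus, I will divide reads one repeat short by all assigned reads, before and after consensus (minimum three reads per family). Phusion stays meanwhile, and any switch requires remeasured thresholds.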